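DAPT is used to find out which cellular responses require Notch signalling. In endothelial cells stimulated through the channel Piezo1, however, it can also cut calcium entry, so a response may fade for reasons unrelated to Notch.

Likewise, JNJ303 is meant to reveal one cardiac potassium current. In zebrafish it delays the heart's electrical recovery while scarcely blocking that channel, probably by acting elsewhere. A blocker carried into new conditions cannot be assumed to do only its advertised job.

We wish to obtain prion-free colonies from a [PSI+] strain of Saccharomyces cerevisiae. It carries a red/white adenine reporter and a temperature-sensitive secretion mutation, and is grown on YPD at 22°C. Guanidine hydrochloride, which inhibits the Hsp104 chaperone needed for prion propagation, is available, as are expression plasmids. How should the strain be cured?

Borrowing the standard recipe would again move a blocker into conditions where its other actions might dominate. Guanidine stands where DAPT did, and stalled growth could be mistaken for a need for Hsp104, while yielding no cured cells.

In fact, the usual 3 mM, benign at 30°C, can halt even wild type at 22°C, and curing requires division. Spot dilutions of both mutant and wild type on 0, 0.5, 1, 2 and 3 mM at 22°C, since streaks understate the inhibition. Passage at the highest dose that reliably gives isolated colonies, then score curing on drug-free medium against an untreated control. If no dose allows both growth and curing, transiently express dominant-negative Hsp104.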